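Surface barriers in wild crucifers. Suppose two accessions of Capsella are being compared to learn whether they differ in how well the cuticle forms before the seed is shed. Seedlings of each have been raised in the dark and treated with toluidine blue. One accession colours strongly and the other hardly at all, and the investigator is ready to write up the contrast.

Seedlings can leak even though their embryos were sealed, so this question requires staining embryos. Choose those that fill the seed but remain undried, because young ones admit dye even through a normal cuticle. The timing comes from Arabidopsis, so establish it in Capsella by staining successive ages of the pale accession. Dissect many uninjured, stage-matched embryos of both accessions. Give them one minute in 0.05% (w/v) toluidine blue plus 0.4% (v/v) Tween 20, followed by five water rinses, and compare the fractions stained. A contrast confined to seedlings probably arises later.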